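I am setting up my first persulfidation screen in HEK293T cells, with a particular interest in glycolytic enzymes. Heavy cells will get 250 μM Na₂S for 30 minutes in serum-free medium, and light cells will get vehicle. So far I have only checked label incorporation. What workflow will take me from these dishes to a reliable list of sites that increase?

Add a polysulfide arm before anything else. Your pulse could leave virtually no sites measurably higher, and with only sulfide and vehicle you could not tell that outcome from a failed assay. Na₂S₄, or a few hours of GYY4137, can raise most quantified sites in cells that show nothing after brief sulfide.

This expectation comes from one line at one dose and time per donor, and labs disagree. Other cells gain total persulfidation after 1 to 24 hours with sulfide salts. Why they differ is untested, so check yours.

1. Pilot your pulse and 200 μM Na₂S₄ for 30 minutes against vehicle. To map susceptible sites, make Na₂S₄ the main treatment. To study sulfide itself, vary its dose and duration in cells and keep Na₂S₄ as the control.
2. Quench with trichloroacetic acid and label with iodoacetyl-biotin under denaturing conditions. Mix heavy and light samples, digest, save some input, and capture on streptavidin.
3. Elute with TCEP, which frees persulfide peptides while ordinary thiol peptides stay bound. Alkylate with iodoacetamide.
4. Discard eluted peptides without cysteine. Divide each remaining ratio by the median ratio of the input's non-cysteine peptides. Centering the eluate would erase a broad response.
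5. Run four replicates with label swaps and require quantification in three. Call increases of at least 1.3-fold with p ≤ 0.05 in a one-sample t-test of log ratios. Distrust scattered hits that fail multiple-testing correction.
6. Check for disulfide-linked false positives by counting bead-retained peptides carrying both labels. Expect about 1-2%.

Flat sulfide ratios beside shifted polysulfide ratios support a real absence of detectable induction. If both are flat, troubleshoot reagents, enrichment, and normalization. Cross-check a flat result by measuring total persulfidation in identically treated cells. Detection favors abundant proteins, so rare sites could still change.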